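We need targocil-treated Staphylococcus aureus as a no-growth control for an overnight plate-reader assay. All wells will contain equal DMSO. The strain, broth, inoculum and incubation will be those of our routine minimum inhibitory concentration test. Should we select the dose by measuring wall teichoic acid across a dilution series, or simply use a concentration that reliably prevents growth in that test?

Solvent effects might worry some people, but matched DMSO covers that. Relying on a laboratory potency is risky when it is carried into more realistic surroundings, where organisms may withstand the challenge. For example, non-dividing cells in serum keep elevated D-alanylated teichoic acid despite 128 µg/ml targocil. Work there needs inhibitors of the first step, along with polymer measurements.

That error requires a gap between the conditions tested and the conditions of use, and you have none. Your routine test measures the very outcome you want, in the same cells and medium. Take the second option, and use a concentration that reliably keeps those wells clear. There is no need to extract polymer.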